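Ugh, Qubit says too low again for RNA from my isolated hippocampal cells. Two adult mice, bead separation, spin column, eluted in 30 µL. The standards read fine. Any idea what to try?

You may well have usable RNA that's too dilute to read. Qubit RNA HS needs about 5 ng in the tube, so testing 1 µL of your 30 requires around 150 ng total, and these preps often give just a few to tens of nanograms. Run 1 µL on a Bioanalyzer Pico chip, or try Actb RT-qPCR against a dilution series of known RNA.

Next time, use a micro column, elute in 12 to 14 µL, and count cells before and after separation. At roughly 1 to 5 pg per cell, 20,000 cells give only 20 to 100 ng.

If counts are low, check the debris layer and the other bead fraction, and triturate more gently. If counts are good, suspect a lost pellet or poor extraction. Spin in low-binding tubes, leave a little liquid above the pellet, and lyse immediately. Putting 50 ng of control RNA through a column will test recovery. Carrier RNA helps too, but inflates Qubit readings, and poly(A) carrier interferes with oligo(dT) methods.

Before pooling more mice, try going straight to qPCR or a low-input library kit, for which a nanogram is often enough.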